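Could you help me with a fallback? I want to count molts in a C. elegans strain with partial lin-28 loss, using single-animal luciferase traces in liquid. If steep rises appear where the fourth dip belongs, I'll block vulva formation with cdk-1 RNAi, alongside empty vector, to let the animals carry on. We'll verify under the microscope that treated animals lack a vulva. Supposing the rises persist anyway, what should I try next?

Reply: Weak knockdown is the natural suspect, but seeing that the vulva is absent will rule that out.

Consider instead that your remedy rests on a diagnosis made from an indirect signal. If another event gives a similar signal, even a perfectly effective treatment can leave it unchanged, and strengthening the treatment gets you nowhere.

Removing the vulva helps when animals really burst through it, as let-7 mutants do. If you keep assuming bursting here, you may spend weeks on the wrong tissue while recording one molt too few.

A rise that replaces a dip can mark a molt in which the pharyngeal cuticle fails to shed. Partial lin-28 loss can give this trace pattern, but the anatomical link comes from lin-28; lin-46 double mutants and the brightening is unexplained, so your strain needs its own confirmation.

Stop the next run after the rise and mount animals straight from the wells, each identified with its trace. Add normal-trace siblings if there are any. Don't use plate-grown worms, since the defect can be specific to liquid. Examine head and vulval region by differential interference contrast. Old cuticle attached through the mouth plug would establish a fourth molt that was attempted but not completed.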